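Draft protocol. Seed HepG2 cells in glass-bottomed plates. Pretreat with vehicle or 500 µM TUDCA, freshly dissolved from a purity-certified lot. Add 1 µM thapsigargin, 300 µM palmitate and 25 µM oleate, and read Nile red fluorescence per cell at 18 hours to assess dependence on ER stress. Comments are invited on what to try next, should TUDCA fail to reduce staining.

Comments. A spoiled stock is the natural suspect, but fresh solution from certified material makes that unlikely.

Consider instead how hard the assay is being driven. A readout with a large source outside the targeted process leaves an inhibitor only a limited portion to remove, and a harsh challenge might exceed its capacity to remove even that.

Palmitate supplies material for droplets without help from thapsigargin, so it could lead you to abandon a valid hypothesis. In iPSC-derived hepatocytes, 200 µM is enough to conceal the rescue that 500 µM TUDCA gives at 50 µM or below, although overload of the chaperone remains a conjecture. HepG2 cells may have a different threshold, so check the load before changing the drug.

1. Prepare 0, 50, 100 and 200 µM palmitate alongside your 300 µM. Retain 25 µM oleate, since thapsigargin alone may give little lipid.
2. At every load, measure fatty acids alone (F), with thapsigargin (S), and with thapsigargin and TUDCA (R). Include fatty acids with TUDCA as well.
3. Calculate the stressor's share as (S − F)/S. Where S clearly exceeds F, calculate the fraction rescued as (S − R)/(S − F). If masking is responsible, rescue should emerge as palmitate falls.
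4. Repeat independently at the lowest load that clearly separates S from F.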